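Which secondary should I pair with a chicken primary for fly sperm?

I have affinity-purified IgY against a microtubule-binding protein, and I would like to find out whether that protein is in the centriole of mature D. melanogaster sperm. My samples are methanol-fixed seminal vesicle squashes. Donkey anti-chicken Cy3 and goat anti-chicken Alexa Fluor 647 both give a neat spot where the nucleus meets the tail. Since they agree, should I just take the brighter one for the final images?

In mature Drosophila sperm, most goat and donkey IgG conjugates produce a spot at or beside the centriole with no primary present. This happens across dyes and target species, so agreement between your two reagents proves little. Both recognize chicken antibody, but both are made of mammalian IgG. Overlap with a centriole marker would not settle it either, since the false signal partly overlaps the real structure.

Chicken IgY and alpaca VHH conjugates can leave this region blank, so I would proceed as follows.

1. Replace both secondaries. Use an anti-IgY VHH if you can get one, or put the dye directly on your primary.
2. To label it, start with carrier-free IgY at 2 mg/mL in 0.1 M bicarbonate, pH 8.3. Add a tenfold molar excess of NHS-ester dye for one hour, then desalt. Expect a dimmer image without secondary amplification.
3. Leave the fluorescent reagent on fixed, blocked squashes overnight at 4 °C. Do three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS, counterstain DNA and mount.
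4. Run a control with identical incubation and imaging. For the labeled primary, use nonimmune IgY matched for dye load and concentration. For the VHH, omit the primary. Settle on a reagent and dilution that leave the nuclear base dark. Judge this in mature sperm, because spermatocytes and early spermatids can appear clean regardless.
5. Verify any remaining spot using sperm that lack your target, or a fluorescently tagged version of it. Poc1B-GFP is a good positional reference, as most other markers disappear by maturity. Should you later use a mammalian primary, add matched nonimmune IgG too.

The evidence is qualitative and covers few IgY and VHH reagents, and direct labeling is an inference from it, so step 4 is essential. The mechanism is unknown, so don't count on serum blocking, shorter incubations or Fab fragments to rescue your current secondaries.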